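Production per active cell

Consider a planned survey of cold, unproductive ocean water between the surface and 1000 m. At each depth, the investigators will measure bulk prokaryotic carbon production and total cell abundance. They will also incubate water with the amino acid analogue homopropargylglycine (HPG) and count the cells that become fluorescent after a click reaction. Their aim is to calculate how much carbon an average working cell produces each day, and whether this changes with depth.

Such counts arise when cells incorporate HPG into protein and then bind enough dye to exceed a threshold set by killed controls. The result therefore depends on detection as well as activity.

Production per active cell equals bulk production divided by the product of total abundance and active fraction. In Southern Ocean communities, standard azide detects about half as many active cells as picolyl azide with copper protectant, which would roughly double this estimate.

Use the entire picolyl formulation. React filter wedges for 30 minutes, dark and at room temperature, in 300 µl of kit mixture containing 10 µM Alexa Fluor 488 picolyl azide and 2:1 CuSO4/protectant (2 mM copper). Leave them unembedded, since prior agarose embedding doubles background in aged seawater. Then dry them face down on slides coated with 3% gelatine and peel, which lowers background about threefold. Confirm recovery with counts before and after.

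Fractions obtained this way typically fall within a few percentage points of microautoradiography. Enter these fractions in the denominator at every depth.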